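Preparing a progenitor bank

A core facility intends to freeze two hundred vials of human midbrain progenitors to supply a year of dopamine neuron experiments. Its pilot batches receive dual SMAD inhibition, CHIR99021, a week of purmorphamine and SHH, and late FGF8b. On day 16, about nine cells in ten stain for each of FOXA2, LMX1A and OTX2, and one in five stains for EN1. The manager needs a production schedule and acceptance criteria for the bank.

Acceptance should rest on EN1 co-expression, and the purmorphamine schedule should be settled before production. FOXA2, LMX1A and OTX2 spread through a culture before its midbrain identity is complete, so criteria built on them would pass both EN1-poor and EN1-rich batches. Keeping purmorphamine beyond the first week can raise EN1 substantially without moving any of the three.

Because support for this effect is still narrow, the facility should verify it in its own line. In at least three differentiations, compare the present withdrawal with 2 µM purmorphamine from day 1 to day 16, matching SHH, CHIR, FGF8b and harvest day. Score each culture as:

Yield (%) = 100 × EN1/LMX1A double-positive cells ÷ all nuclei.

Produce the bank on the schedule with consistently higher yield and undiminished FOXA2 and OTX2, and base the acceptance threshold on what that schedule reproducibly achieves. Require OTX2 co-expression and low GBX2 and KROX20 to exclude anterior hindbrain. Finally, mature a thawed vial and confirm that its TH-positive neurons keep EN1 and FOXA2.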